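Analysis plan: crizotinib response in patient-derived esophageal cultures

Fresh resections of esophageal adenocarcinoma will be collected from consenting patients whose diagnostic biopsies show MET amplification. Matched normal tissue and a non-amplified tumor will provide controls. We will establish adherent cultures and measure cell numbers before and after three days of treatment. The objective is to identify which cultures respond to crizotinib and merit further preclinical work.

The natural first choice would be to use standard enriched medium and report treated counts as a percentage of vehicle. However, amplified cells may still need hepatocyte growth factor (HGF) despite serum, EGF and insulin. Without it, controls may hardly expand, concealing drug sensitivity. HGF will therefore be supplied from the outset and varied in the assay.

1. Digests will be plated in DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Most of each digest will immediately receive 250 ng/mL recombinant HGF, with the remainder cultured without it.

2. MET copy number will be measured by qPCR in tumors and early passages, normalized to a reference gene and normal tissue. Declines will be flagged as possible overgrowth or amplicon loss.

3. After banking, HGF will be reduced to the lowest concentration preserving growth and amplification, since the starting dose is not an established optimum.

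4. Every line, including the non-amplified control, will be washed and assigned to vehicle, HGF, 500 nM crizotinib, and HGF plus crizotinib for three days.

5. The endpoint will be doublings, log2(final count/starting count). Drug effect will be vehicle doublings minus treated doublings at the same HGF concentration. Comparisons whose controls did not grow will be recorded as uninformative about resistance.

6. Growth that requires HGF and is lost with crizotinib will indicate ligand-dependent sensitivity. Inhibitable growth without HGF will suggest constitutive or autocrine signaling. Similar growth throughout will suggest MET independence. Immunoblots will check that phospho-MET rises with ligand and falls with drug.

The rationale rests on limited mouse evidence, and findings across laboratories are inconsistent. Derivation in HGF may itself favor dependence, so analysts should check each line against its unsupplemented counterpart. Lines proven ligand-independent will continue without HGF, which could weaken their drug response.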